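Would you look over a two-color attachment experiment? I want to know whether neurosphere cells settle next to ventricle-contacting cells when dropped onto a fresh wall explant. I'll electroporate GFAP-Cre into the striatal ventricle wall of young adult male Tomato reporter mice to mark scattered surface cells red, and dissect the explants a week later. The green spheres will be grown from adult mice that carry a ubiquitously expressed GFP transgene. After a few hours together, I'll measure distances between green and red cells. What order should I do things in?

Keep both labels as you have designed them. Electroporating the adult ventricle wall causes trouble when the plasmid is supposed to label the founders of neurospheres, because it marks surface cells that do not grow into spheres. Your spheres inherit GFP from their donors, so their color does not depend on plasmid delivery. The plasmid's only job is to mark ventricle-contacting cells, and electroporation is a valid way to do that.

1. Start the GFP cultures first, since they take longest. Dissociate the donor ventricle walls and grow them in your normal sphere medium with EGF.
2. About a week before the spheres will be ready, electroporate GFAP-Cre into the Tomato mice with your usual settings.
3. On the assay day, dissect the electroporated walls and lay them with the ventricular side facing up.
4. Dissociate the green spheres, add the cells to the explants, and incubate for your chosen interval.
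5. Rinse off unattached cells, collect confocal stacks in both channels, and measure the distance from each green cell to its nearest red neighbor.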